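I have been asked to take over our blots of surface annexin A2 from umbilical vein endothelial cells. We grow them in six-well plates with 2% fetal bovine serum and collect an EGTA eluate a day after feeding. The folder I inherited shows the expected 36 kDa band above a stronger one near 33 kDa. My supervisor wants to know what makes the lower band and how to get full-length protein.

My first thought is plasmin, but even 2% serum may carry enough chymotrypsin-like activity to make most of that band. The two likely cuts are only five residues apart, so one band can hide both products, and either inhibitor alone will leave fragments.

I therefore need four conditions for 24 hours: no inhibitor, fresh 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both from the start. I will run them on unstripped cells and on cells first stripped with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, since plasmin shows more clearly during recovery.

I will blot the eluates with a C-terminal antibody, resolving 30–36 kDa well, beside stripped-cell lysate as my full-length reference. A fragment that merely shifts or sharpens suggests another enzyme is still cutting. I want almost everything at 36 kDa.

This rests on qualitative blots from one line, and the serum origin is unproven, so I will also test our serum and supplement with a chromogenic chymotrypsin substrate.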